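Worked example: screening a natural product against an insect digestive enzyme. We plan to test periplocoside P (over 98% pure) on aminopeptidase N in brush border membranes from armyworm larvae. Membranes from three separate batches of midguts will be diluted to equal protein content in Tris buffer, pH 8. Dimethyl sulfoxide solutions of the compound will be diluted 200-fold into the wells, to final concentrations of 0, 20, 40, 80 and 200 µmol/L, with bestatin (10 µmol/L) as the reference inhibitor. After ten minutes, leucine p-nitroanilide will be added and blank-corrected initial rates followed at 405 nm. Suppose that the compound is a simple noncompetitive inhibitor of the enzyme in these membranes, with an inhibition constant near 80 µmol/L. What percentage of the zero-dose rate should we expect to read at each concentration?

We should expect about 100%, 80%, 67%, 50% and 29% of the zero-dose rate at 0, 20, 40, 80 and 200 µmol/L, respectively.

A simple noncompetitive inhibitor lowers the maximum rate without changing Km, so the fraction of activity remaining is Ki/(Ki + [I]), whatever the substrate concentration. With Ki at 80 µmol/L, the four doses give 80/100, 80/120, 80/160 and 80/280. The IC50 therefore equals Ki.

Could the dimethyl sulfoxide shift these readings? A 200-fold dilution leaves 0.5% solvent, a level that usually has little effect on an enzyme of this kind. It is also the same at every dose, including the zero-dose wells made with solvent alone, so any small effect cancels when the rates are expressed as percentages.

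Each membrane batch should be normalized to its own zero-dose rate before the three are averaged. Bestatin should inhibit clearly, confirming that the assay responds, while periplocoside P should give a smooth curve with a little under a third of the activity remaining at the highest dose.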